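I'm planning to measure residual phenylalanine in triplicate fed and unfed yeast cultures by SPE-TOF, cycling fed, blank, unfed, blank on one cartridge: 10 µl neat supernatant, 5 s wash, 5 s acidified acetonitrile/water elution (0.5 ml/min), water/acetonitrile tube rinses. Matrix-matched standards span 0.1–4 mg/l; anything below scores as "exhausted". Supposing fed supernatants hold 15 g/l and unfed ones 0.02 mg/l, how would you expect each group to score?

Let's ride along with phenylalanine from a fed culture. We enter the tube as a crowd of 150 µg, at nearly 4,000 times the top standard. Being small and fairly polar, most of us wash through or elute promptly. But elution lasts five seconds, only about 42 µl, and some of us are still in pores, frits and valve crevices that the tube rinses don't clear. Seconds later, the blank removes the most accessible stragglers. The rest keep seeping out as the unfed sample arrives, bringing just 0.2 ng of identical molecules.

How many of us must linger? The cutoff corresponds to 1 ng, so 0.8 ng will do, about five parts per million of the fed load. If each cycle left a thousandth of the previous one, a single blank would suffice. However, carryover usually tails, because whatever survives one wash is the hardest to remove. As a rough estimate, 0.001–0.01% appearing in the second injection would add 0.15–1.5 mg/l. Matrix matching cannot correct that, and every unfed replicate occupies the same position after a fed one.

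So we expect the fed cultures to read above range, and the unfed cultures probably to score falsely as not exhausted, with plausible values inside the calibration range. The exact carryover needs measuring, but blanks reading higher than the following unfed samples would reveal it. We should run unfed samples first on a clean cartridge, dilute fed samples about 10,000-fold to 1.5 mg/l, and confirm that blanks fall well below 0.1 mg/l.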